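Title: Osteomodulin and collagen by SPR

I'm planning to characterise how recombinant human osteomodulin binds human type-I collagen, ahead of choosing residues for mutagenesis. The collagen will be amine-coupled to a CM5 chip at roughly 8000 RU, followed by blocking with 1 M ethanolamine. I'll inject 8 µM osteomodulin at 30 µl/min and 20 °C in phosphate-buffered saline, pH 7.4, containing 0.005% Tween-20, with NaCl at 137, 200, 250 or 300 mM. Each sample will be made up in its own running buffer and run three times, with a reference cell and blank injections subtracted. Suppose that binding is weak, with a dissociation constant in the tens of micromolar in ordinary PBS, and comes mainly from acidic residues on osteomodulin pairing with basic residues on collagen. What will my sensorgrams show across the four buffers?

I'll estimate the signal first. With osteomodulin at roughly 50 kDa and collagen at 300 kDa, 8000 RU gives about 1300 RU of capacity at one accessible site per molecule. Taking a dissociation constant of 30 µM, 8 µM fills about a fifth, giving at most roughly 280 RU on that basis, and less if coupling has consumed important lysines. That is measurable and far from saturation, so weaker affinity will show almost proportionally.

Going from 137 to 300 mM NaCl shortens the screening length from roughly 0.75 to 0.55 nm, enough to weaken several ion pairs appreciably. Could salt instead change the proteins? I would need substantial structural change, but this modest range at 20 °C should leave both the triple helix and the leucine-rich repeat fold intact, and tethered collagen can hardly reassemble. Salt's large refractive index signal is handled by the matched running buffers and subtraction.

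I expect nearly rectangular sensorgrams, rising within seconds to a plateau and dropping quickly back to baseline. Plateaus will be highest at 137 mM, probably tens to a few hundred RU, and fall progressively through 200 and 250 mM to a small fraction, possibly near baseline, at 300 mM, reflecting electrostatic screening.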